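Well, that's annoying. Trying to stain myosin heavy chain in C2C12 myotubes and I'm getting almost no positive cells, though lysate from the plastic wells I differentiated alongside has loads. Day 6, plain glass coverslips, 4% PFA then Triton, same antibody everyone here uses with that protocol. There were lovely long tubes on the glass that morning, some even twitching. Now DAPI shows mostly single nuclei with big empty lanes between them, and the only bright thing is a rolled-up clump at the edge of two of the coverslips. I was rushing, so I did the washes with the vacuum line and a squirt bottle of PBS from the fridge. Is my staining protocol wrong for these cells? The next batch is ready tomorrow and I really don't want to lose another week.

Your staining protocol is probably fine, but you washed the myotubes off. The empty lanes are where they lay, and the clumps are the peeled sheet. Twitching tubes grip plain glass poorly, while unfused cells stay behind.

For tomorrow:

- Fix early, before more tubes start contracting.
- Skip the first rinse and add an equal volume of warm 8% PFA to the medium for 15 minutes, or gently replace the medium with warm 4%.
- Pipette room-temperature washes down the wall, keeping the cells covered, with no vacuum or squirt bottle.
- Try one coverslip first, checking by phase contrast after each step.

If they still lift, stain and image a spare plastic well directly. For future batches, coat the glass with laminin or Matrigel and fix around day 4 or 5.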